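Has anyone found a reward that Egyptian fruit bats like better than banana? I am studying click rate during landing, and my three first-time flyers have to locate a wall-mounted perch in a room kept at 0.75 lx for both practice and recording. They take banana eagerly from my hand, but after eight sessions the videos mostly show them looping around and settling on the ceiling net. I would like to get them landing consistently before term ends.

Keep the banana and brighten the room. Practising at recording levels can hold beginners back, since this species seems to learn locations by eye, even though it can later reach them in gloom. Work at roughly 28 lx until every bat hits 80% success on two consecutive days. With the perch in exactly the same place, go back down to 0.75 lx and have them earn that score again before you record. This has not been widely tested, so watch whether your landing rates climb under the brighter lamps.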